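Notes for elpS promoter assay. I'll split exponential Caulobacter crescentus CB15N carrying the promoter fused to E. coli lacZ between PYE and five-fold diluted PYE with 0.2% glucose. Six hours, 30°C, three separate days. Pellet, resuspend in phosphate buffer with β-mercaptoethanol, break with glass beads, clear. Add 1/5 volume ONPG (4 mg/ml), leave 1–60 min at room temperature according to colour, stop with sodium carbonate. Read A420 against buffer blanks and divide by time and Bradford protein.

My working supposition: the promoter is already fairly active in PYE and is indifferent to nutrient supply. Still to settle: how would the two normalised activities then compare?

Your A420 responds to o-nitrophenol, but also to anything else that is yellow or scatters light, and a buffer blank removes neither. PYE is coloured and differs fivefold between the conditions, but pelleting discards nearly all of it, along with medium peptides, and clearing removes most debris. With no reporter at all, you would expect a nearly colourless reaction, with a little extract absorbance and native ONPG hydrolysis. To distort the comparison, that background would have to be a sizeable fraction of the signal, which is unlikely with a fairly active promoter. A promoterless strain in both media would put a number on it.

The cultures may also reach different densities in six hours. Dividing by Bradford protein deals with that, and largely with unequal bead breakage, because enzyme and bulk soluble protein are released together. What remains is LacZ as a share of protein. Since LacZ is stable, you might wonder whether it piles up in slower-growing cells, but that requires its synthesis to continue while other protein synthesis slows. A promoter that simply follows general expression keeps about the same share, and both cultures start with the same enzyme content. Changes in overall protein composition or reporter copy number could move the ratio modestly, but nothing here suggests a severalfold effect.

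On your supposition, then, both extracts should turn clearly yellow and give about the same normalised activity, with a diluted-to-full-strength ratio near one. A thinner culture may give a weaker extract that takes longer to colour, but dividing by time and protein cancels that, provided you stop within the linear range. Dilute any extract that yellows in a minute or so, to make the timing accurate. A reproducible severalfold rise in the diluted medium would count against your supposition.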